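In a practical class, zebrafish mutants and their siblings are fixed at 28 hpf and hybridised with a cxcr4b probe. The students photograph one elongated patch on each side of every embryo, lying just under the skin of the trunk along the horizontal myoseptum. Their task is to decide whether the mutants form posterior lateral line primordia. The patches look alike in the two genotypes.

**Where would bilateral cxcr4b at this age be easy to misidentify?**

In the epithalamus, pineal projection neurons resemble paired habenulae. Questions about habenular progenitors therefore need scoring outside the pineal near 36 hpf, backed by brn3a at 48 hpf.

**Could pineal cells explain the class's patches?**

No, these patches are in the trunk, far from the brain, where the migrating primordia normally express cxcr4b.

**What should the students do?**

They should score each side in the existing embryos and conclude that the primordia form. Later fixation is unnecessary.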